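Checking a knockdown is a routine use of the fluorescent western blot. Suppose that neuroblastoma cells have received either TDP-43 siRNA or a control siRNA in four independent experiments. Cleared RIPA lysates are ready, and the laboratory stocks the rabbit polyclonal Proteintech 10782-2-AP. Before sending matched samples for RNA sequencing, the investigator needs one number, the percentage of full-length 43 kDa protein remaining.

A hasty estimate from a saturated image would understate the knockdown, because the bright control bands would be clipped while the weaker bands were recorded faithfully. Exposure and loading deserve most of the attention here, and the stocked antibody is suitable.

Antibody choice becomes a concern when the target is the scarce endogenous 35 kDa fragment. The polyclonal can miss that species despite an overlapping immunogen, concealing even a drop of more than half, so Abcam ab57105 is the better starting point for such work. That preference has limited support and mixed results across laboratories, and anyone measuring the fragment should compare the two on their own lysate. This investigator needs only the 43 kDa band, which both detect. The ordinary procedure applies.

1. Measure protein concentration and load equal amounts on a 4–12% gel. Include a dilution series of control lysate to establish the range over which signal follows loading.
2. Wet-transfer to PVDF and block. Incubate with 10782-2-AP overnight at 4°C, taking 1:1,000 as a starting dilution.
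3. Wash and apply a near-infrared anti-rabbit secondary. Detect a loading control in a separate channel.
4. Acquire an image in which both the strongest TDP-43 band and the loading control are unsaturated. Confirm that the knockdown bands lie within the linear range.
5. Subtract local background from each raw intensity, then calculate R = full-length signal ÷ loading-control signal for every lane.
6. For each experiment, calculate the percentage remaining as 100 × R for knockdown ÷ R for control. Report the four values with their mean and spread.

If a knockdown band is too faint to quantify, give an upper bound for it. The result describes soluble full-length TDP-43, since the pellet was removed during clearing. A blank region at 35 kDa has no bearing on this calculation and gives no reason to buy another antibody.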